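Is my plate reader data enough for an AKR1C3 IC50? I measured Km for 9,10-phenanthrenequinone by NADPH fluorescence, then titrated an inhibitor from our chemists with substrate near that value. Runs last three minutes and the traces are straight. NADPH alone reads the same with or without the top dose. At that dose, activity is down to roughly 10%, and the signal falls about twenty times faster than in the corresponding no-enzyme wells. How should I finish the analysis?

Yes, use the data you have. You would need to stop the reactions and measure product by mass spectrometry if slow turnover and a quenching compound left the inhibited slopes comparable to the blanks. Your compound does not dim NADPH, and your slowest reaction is twenty times background, so that problem is absent.

Subtract each matched blank slope, divide by the corrected solvent-control slope and multiply by 100. Fit those percentages to 100/[1 + ([I]/IC50)^h], where h is the Hill slope, and quote the substrate concentration with your result.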